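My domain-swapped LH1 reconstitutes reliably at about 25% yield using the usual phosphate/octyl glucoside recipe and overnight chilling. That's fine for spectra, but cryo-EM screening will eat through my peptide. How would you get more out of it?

I would first retune the buffer, detergent concentration and component ratios, since the wild-type optimum may not suit a domain swap. Use 100 to 200 µL reactions and score LH1 band area per amount of your scarce peptide.

Your current spectra tell you where to start. Leftover 820 nm absorbance means subunits form but do not associate well, favoring steps 2, 4 and 5. Mostly 780 nm absorbance points to step 3. Step 1 is worth trying either way.

1. Lower the ionic strength from about 0.12 M in the usual phosphate to near 0.02 M, since levels that wild type tolerates can suppress a marginal chimera's assembly. Use 50 mM Tris, pH 8.5 (435 mg Tris base and 221 mg Tris hydrochloride per 100 mL), with no added salt or back-titration. Your construct may not be salt sensitive, so run phosphate alongside.

2. Screen final octyl glucoside at about 0.5, 0.6, 0.7 and 0.8%, holding peptide constant, then try the best at two to three times the peptide and pigment concentration. Pause at the B820 stage, cool over a few hours, and compare one night with two.

3. Dissolve the peptides completely in a little hexafluoroacetone trihydrate or hexafluoroisopropanol and dry to a film before adding detergent. Try a 1.5 to 2-fold excess of the more plentiful partner, and 1, 1.5 and 2 fresh bacteriochlorophylls per peptide. Include a pigment-only blank, because aggregates can mimic a red-shifted band.

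4. If either domain comes from a calcium-binding LH1, such as that of Thermochromatium tepidum, try this first. Replace phosphate, which precipitates calcium, with low-salt Tris or MOPS and screen 1 to 20 mM calcium chloride. Start at 5 mM, since 20 mM itself adds 0.06 M to the ionic strength.

5. Add the parent's carotenoid at about one per αβ pair, from a minimal volume of acetone, before chilling. It often improves both assembly and stability. Try each parent's if they differ, since a swap can change the preference.

If the yield stays at 25%, recover the unassembled peptide by HPLC and reuse it. Expression in an LH1-deletion strain is worth considering if you will need many preparations.

You may also need less than you expect. A 3 µL application at 3 mg/mL uses 9 µg, so 100 µg of purified complex covers about ten grids, and a thin carbon or graphene oxide support can cut the concentration needed roughly tenfold. Exchange into DDM or LMNG in the cold before concentrating, since accumulating octyl glucoside dissociates LH1, and check for closed rings by negative stain before freezing.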